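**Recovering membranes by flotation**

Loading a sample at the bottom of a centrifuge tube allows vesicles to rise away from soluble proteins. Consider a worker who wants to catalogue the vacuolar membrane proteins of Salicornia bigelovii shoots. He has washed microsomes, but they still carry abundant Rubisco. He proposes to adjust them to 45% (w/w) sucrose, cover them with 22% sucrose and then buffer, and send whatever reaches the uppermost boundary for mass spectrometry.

Vesicles rise only while the surrounding liquid is denser than they are. Although tonoplast is often the lightest plant membrane, in these shoots its estimated density is 1.11–1.13 g/mL, corresponding to 26–31% sucrose. Most could not climb through a 22% layer at 1.09 g/mL. It would stall underneath, mixed with other membranes. The overlays must therefore be chosen from a measured profile.

1. Homogenize in buffer matched to sap osmolality with sucrose. Use identical magnesium and EDTA levels throughout, because ribosome retention shifts the endoplasmic reticulum.
2. Run a portion of the microsomes on a continuous 20–45% sucrose gradient at 4°C and 100,000 × g for roughly 14 hours.
3. Divide it into about twelve equal fractions and read them by refractometry. Convert weight percent, w, to g/mL at 20°C using 0.998 + 0.0038w + 0.000017w².
4. Blot equal volumes of all fractions, tracing tonoplast with V-ATPase, plasma membrane with P-type H⁺-ATPase and thylakoids with PsbA.
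5. Select concentrations on either side of the tonoplast peak. If it spans 27–30%, for example, cover the dense load with 32% sucrose, then 25%, then buffer.
6. Float the membranes and collect the boundary between the two selected layers. Check that a longer spin leaves the distribution unchanged, since upward migration may need a different time.
7. Assay every band and the loading zone. Work out how much of the total V-ATPase each contains, because high enrichment can conceal poor recovery.
8. Test the collected band for mitochondria and endoplasmic reticulum, which become more troublesome in denser cuts.

If some vesicles are wanted for transport measurements, reserve them before any carbonate or urea treatment and test their pumping separately.

The expected range is an indirect estimate for one species' shoots, and preparation conditions, including loading in strong sucrose, may move it. Confirm the marker's position in the flotation tube before committing samples to mass spectrometry.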